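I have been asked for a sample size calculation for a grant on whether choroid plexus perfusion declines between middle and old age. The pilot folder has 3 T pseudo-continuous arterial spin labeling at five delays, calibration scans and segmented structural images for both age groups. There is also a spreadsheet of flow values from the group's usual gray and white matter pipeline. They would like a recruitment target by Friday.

Before anything else, I need to recompute those flows with cerebrospinal fluid (CSF) as a third regression compartment. Tagged water collects in CSF even at everyday delays. The existing pipeline hands that signal to gray matter, raising plexus estimates by roughly 30% and cortical ones by roughly 10%. Older people tend to have larger ventricles, so unequal inflation could distort the age gap. Sample size depends on the inverse square of that gap, which makes this my biggest worry.

I will transform the three tissue fractions into perfusion space and inspect whether the plexus was segmented as gray matter.

To reduce vascular signal, I will fit Buxton's model together with 2·α·M0b·aBV·exp(−ATT/T1b), then subtract that added term. It begins at arrival time ATT and lasts for the label duration. It uses labeling efficiency α, arterial blood volume aBV, and blood's equilibrium magnetization M0b and relaxation time T1b.

Delay by delay, I will solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares across 5×5 voxels, with fractions p as predictors. A kinetic fit to mGM, in a region spanning the plexus and neighboring fluid, gives each person's flow.

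Someone may want mCSF as pilot evidence of blood–CSF exchange. I will have to say no, since it also soaks up residual arterial signal. They would need to budget for long-echo scans.

I only have simulation support for the accuracy claim, so I will also run without CSF. I will plot relative differences against delay and 10% gray matter bins, leaving out voxels over 30% white matter, and confirm that the changes sit near fluid.

Finally, I will take the corrected group difference d and pooled standard deviation s. For 80% power at a two-sided 5% level, I need about 16·s²/d² people per group. Pilot estimates are loose, so I will send a range.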